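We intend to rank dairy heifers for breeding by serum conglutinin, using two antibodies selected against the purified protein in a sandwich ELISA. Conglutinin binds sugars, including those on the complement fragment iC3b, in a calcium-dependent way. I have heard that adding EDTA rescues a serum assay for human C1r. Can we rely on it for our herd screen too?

Signal requires both antibodies to bind in serum, so a low reading can mean scarce protein or failed recognition. Without EDTA, one C1r nanobody pair misses its serum target despite binding purified material tightly. Conglutinin's calcium-dependent interactions make a similar failure conceivable, but EDTA could also weaken your antibodies' binding.

It follows that you need a direct comparison. Plate duplicate serum, conglutinin-depleted serum and non-saturating purified conglutinin together, with and without 5 mM EDTA. Screen the heifers with EDTA only if serum signal rises, depleted serum stays near blank and purified protein remains detectable.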